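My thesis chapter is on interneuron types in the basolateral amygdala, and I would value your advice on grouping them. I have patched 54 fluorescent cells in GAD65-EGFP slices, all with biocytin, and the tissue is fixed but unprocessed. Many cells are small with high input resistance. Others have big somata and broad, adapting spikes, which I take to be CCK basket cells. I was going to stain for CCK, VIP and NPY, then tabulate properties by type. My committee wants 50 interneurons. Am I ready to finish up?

Put CaMKII and VGAT into your staining plan before you use those slices. The line earned its reputation in cortex and hippocampus, but in your region principal neurons seem to make up about a third of the labeled population. Some of your big cells could be among them. Size and broad spikes fit both principal neurons and CCK basket cells, and your present panel could leave the former sitting in an "other interneurons" column.

Examine all 54 fills. Call a cell principal if it has pyramidal-like, densely spiny dendrites and CaMKII staining. Call it an interneuron if it has few spines and its boutons contain VGAT. Leave the rest unresolved. Build the subtype table from verified interneurons, show the other two groups separately, and see whether adding the unresolved cells alters your conclusions.

Also stain sections from several littermates, since support for the one-third figure is slim. If p is the proportion of green cells positive for CaMKII, you need at least 50/(1 − p) recordings, so expect about 75 in total and more if fills fail. Should almost none of your fills prove excitatory, review your classification and how you chose cells.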